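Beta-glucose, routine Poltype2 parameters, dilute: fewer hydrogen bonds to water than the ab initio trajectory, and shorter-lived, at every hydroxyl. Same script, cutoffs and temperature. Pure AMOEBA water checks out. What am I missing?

My best bet is that the hydroxyl quadrupoles were scaled down during parameterization. The usual AMOEBA recipe multiplies those on hydroxyl oxygens by 0.7, sometimes 0.6, and Poltype can do this automatically. That correction was calibrated on simple alcohols and leaves dilute glucose underhydrated. Quadrupoles help describe the lone pairs, so shrinking them weakens hydrogen bonding at all five hydroxyls while leaving pure water alone.

Check whether your version applied it by comparing the final key file with the unscaled gas-phase multipoles. If so, divide every component of the affected quadrupoles by that factor, including any scaled hydrogens, change nothing else, and run 2 to 5 ns. Compare counts and lifetimes, treating donors and acceptors separately. Expect mainly more bonds accepted from water and longer-lived bonds donated to it. Radial distribution functions barely respond, so they cannot settle this. Recheck the torsions if you keep the change, since they were fitted with the old electrostatics. Above about 0.5 mol/kg, full quadrupoles worsen already slow diffusion.

The next candidate is the fitting geometry. Glucose optimized in vacuum points its hydroxyls at their neighbors, and the resulting multipoles can transfer poorly to water. Refit across several conformers, including ones with outward-facing hydroxyls. After that, compare the assigned van der Waals parameters, hydrogen reduction factors and polarizabilities with the AMOEBA alcohol values, and correct any mismatches.

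To separate these, scan one water toward a few hydroxyls, as both donor and acceptor, against counterpoise-corrected MP2 with an augmented triple-zeta basis. Underbinding that disappears on unscaling implicates the quadrupoles, errors that vary with rotamer suggest the fitting geometry, and persistently long contacts suggest excess repulsion. If neither electrostatic fix works, fit the hydroxyl van der Waals terms to those scans.

If the dimers already agree, question the reference. Functionals such as PBE overstructure water and slow its dynamics at room temperature, and short trajectories give noisy lifetimes. Compare each hydroxyl lifetime as a ratio to the water lifetime in the same simulation. Also match the interval between saved frames, because continuous lifetimes depend on it even with an identical script.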